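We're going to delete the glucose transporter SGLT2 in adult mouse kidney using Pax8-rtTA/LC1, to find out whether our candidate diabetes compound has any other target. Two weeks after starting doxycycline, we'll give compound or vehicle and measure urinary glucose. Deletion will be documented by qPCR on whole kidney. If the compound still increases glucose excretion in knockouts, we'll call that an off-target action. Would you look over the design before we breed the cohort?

Your interpretation requires SGLT2 protein to be depleted on dosing day, and qPCR cannot tell you that. After induced deletion in kidney tubules, a transporter can stay abundant for weeks with hardly any mRNA left. I don't know whether SGLT2 does, but any that remained could respond to your compound and pass for a second target. Settle this before dosing.

1. Breed a few extra knockouts and control littermates for tissue, including some for a later date. Induce both genotypes alike. A reasonable starting regimen is ten days of 2 mg/mL doxycycline in 2% sucrose water, changed every two to three days.

2. On the intended dosing day, dissect cortex and analyze it separately. That is where SGLT2 works, and kidney regions can lose a protein at different times.

3. Split each sample between qPCR and a membrane preparation. Immunoblot for SGLT2 and divide each band by its β-actin signal. The fraction lost equals one minus the normalized knockout signal divided by the normalized control signal.

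4. Co-stain sections for SGLT2 and B0AT1 to see whether proximal tubules still carry the target.

5. Let the paired readings set the date. If transcript and protein have each dropped about 90%, keep your schedule. If only the transcript has, repeat the measurement two to three weeks later. If both are still high, examine recombination and repeat the induction.

Should you have no way to measure the protein, the first schedule to try is a second doxycycline course on days 28–30, with dosing five weeks after induction began.

For an off-target claim, though, the blot is worth the effort, since you will need to weigh any small drug response against the SGLT2 that is left. Run the tissue cohort first, and dose the main cohort at the time point where cortical protein is down about 90%.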